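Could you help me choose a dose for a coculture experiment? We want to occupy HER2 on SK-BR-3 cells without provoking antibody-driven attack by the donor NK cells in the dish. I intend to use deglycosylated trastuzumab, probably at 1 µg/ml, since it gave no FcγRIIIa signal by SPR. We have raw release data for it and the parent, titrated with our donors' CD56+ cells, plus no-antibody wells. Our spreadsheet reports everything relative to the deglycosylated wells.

Recalculate those plates before choosing, because your spreadsheet makes the deglycosylated antibody inactive by definition. Primary cells can detect activity that SPR misses. At your proposed dose, it could cause something like 40% as much lysis as the parent.

First, convert the raw values using 100 × (sample − spontaneous release)/(maximum − spontaneous release). Then take away each donor's no-antibody lysis and plot both antibodies against concentration. Expect the deglycosylated curve to be displaced about 200-fold, perhaps lifting off near 10 ng/ml and still climbing at the highest dose. Those guides have a narrow basis, so let your own curves decide.

Next, find the highest concentration that stays at baseline in all your donors, and measure HER2 occupancy there. Confirm that killing stays at baseline for the full duration of your coculture.

If occupancy is too low, check the preparation for glycosylated antibody, as about 0.5% could account for the killing. Otherwise, consider purified F(ab')2. An Fc-silenced mutant is another option, but titrate any replacement with the same donors first.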